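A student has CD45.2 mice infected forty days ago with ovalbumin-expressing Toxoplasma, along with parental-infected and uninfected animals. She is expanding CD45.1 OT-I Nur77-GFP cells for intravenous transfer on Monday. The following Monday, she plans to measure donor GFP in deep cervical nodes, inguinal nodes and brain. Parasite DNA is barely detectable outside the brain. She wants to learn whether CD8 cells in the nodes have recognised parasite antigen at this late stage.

**1. Which measurement should decide her answer, and why?**

She should rely on proliferation compared with the parental infection. A week after transfer, expanded cells can show equal GFP with and without ovalbumin, even when complete dilution of a division dye is roughly five times as common with antigen. GFP alone could therefore give her a false negative.

Residual signal from culture, induction by infection and decay after earlier stimulation are possible causes, but none is established. The evidence covers one model and time point, so she should see whether GFP separates her own infected groups before trusting it.

**2. How should she run and analyse the experiment?**

She should rest the expanded cells, record their starting GFP and label them with CellTrace Violet just before transfer into both infected groups. Uninfected mice cannot reveal bystander division caused by inflammation.

On day seven, she collects the three tissues separately, gates donors by CD45.1 and places the fully diluted gate on unlabelled host CD8 cells. Each sample yields F = 100 × fully diluted donors / all donors.

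For each node type, she subtracts mean parental F from mean ovalbumin F. A reproducibly positive difference, analysed with experiment as a block, shows antigen-dependent stimulation. As a check, donors should accumulate in the brain only with ovalbumin and be fully diluted there. High parental F suggests culture-driven or bystander division.

**3. Would equal dilution in inguinal and cervical nodes mean the assay failed?**

No. Both may exceed their parental controls, so the inguinal node is not a negative control. Antigen may remain from acute infection despite little parasite DNA, and divided cells can recirculate. To locate recognition, she needs an earlier harvest or an egress block after homing. Also, because responders multiply, F describes the recovered population and does not give the fraction of injected cells that responded.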